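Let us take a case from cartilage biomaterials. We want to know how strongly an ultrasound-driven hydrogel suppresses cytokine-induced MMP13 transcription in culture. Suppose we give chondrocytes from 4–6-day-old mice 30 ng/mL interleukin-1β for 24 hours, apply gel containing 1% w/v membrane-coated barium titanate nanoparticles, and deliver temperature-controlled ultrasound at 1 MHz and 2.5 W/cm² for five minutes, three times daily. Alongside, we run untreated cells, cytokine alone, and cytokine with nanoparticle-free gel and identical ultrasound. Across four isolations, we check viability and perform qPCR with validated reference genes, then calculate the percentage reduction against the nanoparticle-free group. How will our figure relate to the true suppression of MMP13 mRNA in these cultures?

I'll follow the signal from the cytokine onwards. At 30 ng/mL, interleukin-1β is far above joint concentrations and probably near saturation, so the percentage could differ under milder inflammation. That limits extrapolation, but it cannot bias a measurement of these cultures, where both compared groups receive the same dose. Some cytokine may enter the gel or bind the membrane coating. The gel is matched, and the coating would have to remove most of a large excess to matter. Even then, the fall in MMP13 mRNA would be real, although its cause would not be piezoelectric.

Next, the transcript sits in cells that must survive and stay available for harvest. Ultrasound at 2.5 W/cm² could injure or detach some, and particles might add to that. To distort the result much, the loss would have to be substantial and selective for high or low MMP13 expressers. With temperature controlled, exposure matched and viability checked, I have little reason to expect that. Simply recovering fewer cells is handled by normalisation.

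At lysis, some RNA could stay behind on gel or barium titanate, and carried-over material could inhibit amplification. However, dense particles pellet readily, and any general loss should affect MMP13 and the reference transcripts similarly. Faking a 50% reduction would require a twofold loss of MMP13 relative to those references, about one cycle, and I see no reason for such selectivity. What reaches the final ratio should therefore represent what was in the cells.

I expect your figure to track the true suppression of MMP13 mRNA within ordinary qPCR and isolation variability, with no substantial bias in either direction. Calculate it for each isolation as 100 × (1 − 2^(−ΔΔCt)), assuming near-ideal amplification efficiency. It measures what the coated nanoparticles add under ultrasound at this cytokine dose, while comparison with cytokine alone gives the effect of the whole treatment.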